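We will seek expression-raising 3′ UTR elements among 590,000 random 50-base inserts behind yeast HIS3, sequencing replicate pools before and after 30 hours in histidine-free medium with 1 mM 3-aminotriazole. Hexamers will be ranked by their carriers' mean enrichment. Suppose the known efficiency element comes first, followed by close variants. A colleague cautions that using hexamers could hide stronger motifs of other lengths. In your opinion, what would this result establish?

Your colleague's concern depends on how motifs of other lengths would show up in a hexamer ranking. Each hexamer occurs in roughly 6,500 inserts on average, given 45 positions per insert and 4,096 possible words, so the means should be well determined. A strong shorter motif would lift the many hexamers containing it, and those would lead as a family with interchangeable flanks. A longer motif would lift its constituent hexamers, but with dilution: a particular eight-base word occurs in only about one in sixteen carriers of a given constituent. A rare, long, powerful element could therefore rank low. That limits a claim about the strongest possible sequence, but it cannot undo the signal from your winner, and recovering the known element with its variants is what a real, somewhat degenerate motif should produce.

Carriers also differ from other inserts in more than the word itself. Those containing UAUAUA are somewhat more AU-rich and often contain overlapping relatives. Comparing counts before and after selection cancels starting abundance and most fixed amplification bias, but not these sequence associations. Still, fixing six of 50 bases shifts composition only modestly, and if composition were the main cause, unrelated AU-rich words should do equally well. Overlap matters more for the runners-up, which may borrow some enrichment from the full element. You can check this by rescoring them without inserts containing UAUAUA.

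I would take the result as establishing that the efficiency element is the hexamer with the strongest average positive effect on HIS3-dependent growth in this reporter, and as good evidence that it is the leading common expression-raising motif in your library. Improved 3′ end formation is the likely mechanism, although growth is not a linear measure of expression. Hexamers are a sound choice for that conclusion. Reranking the same data with four- to eight-base words would refine the motif's boundaries and would probably return the same family.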